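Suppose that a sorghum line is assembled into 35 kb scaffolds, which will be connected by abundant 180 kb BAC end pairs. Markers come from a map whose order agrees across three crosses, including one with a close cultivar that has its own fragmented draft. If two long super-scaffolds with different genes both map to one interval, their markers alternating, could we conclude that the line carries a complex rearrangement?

A faulty map is the first explanation most readers will offer, but agreement across three crosses makes it unlikely.

Consider instead how far each connection travels compared with the length of a piece. When connections stride over several pieces at once, the first, sixth and eleventh may form one series, and the third, eighth and thirteenth another. Every connection is correct, yet nothing tells the assembler that the two series occupy the same ground.

The sorghum BACs have just this stride, about five scaffolds. Two super-scaffolds with alternating markers are what an ordinary chromosome could yield, and laying them end to end would both lengthen the interval and mimic a rearrangement. Such interleaving is established in rice. In sorghum it is a suspicion, which can be tested by asking whether the scaffolds of one series fit the gaps of the other.

Abundant BAC ends cannot be counted on for local order, so shorter-range links have to come first. Return to the 35 kb scaffolds and align them to the cultivar's draft, whose breaks should mostly lie elsewhere. Where unique anchors place two consecutively, with at least two pieces of evidence, join them, copying orientation and approximate distance but no bases. Borrowed order can conceal a true rearrangement, so check collinearity against the map, and use 40 kb fosmid pairs if the relative fails. Add the BAC pairs only after these joins are made.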